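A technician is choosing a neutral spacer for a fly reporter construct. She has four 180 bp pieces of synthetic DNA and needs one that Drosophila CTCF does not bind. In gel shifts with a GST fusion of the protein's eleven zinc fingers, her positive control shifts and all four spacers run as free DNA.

Question 1: Has she shown that CTCF cannot bind the spacers?

No. The isolated fingers can shift one site yet miss another that whole CTCF binds, so her result is inconclusive.

Question 2: Which protein should she use?

She should use full-length GST-CTCF, which E. coli produces in active form, after confirming that the roughly 120 kDa fusion is intact.

Question 3: When does a spacer pass?

It passes when it remains unshifted across a full-length titration that shifts her positive control, while GST alone and unrelated DNA give no shift.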